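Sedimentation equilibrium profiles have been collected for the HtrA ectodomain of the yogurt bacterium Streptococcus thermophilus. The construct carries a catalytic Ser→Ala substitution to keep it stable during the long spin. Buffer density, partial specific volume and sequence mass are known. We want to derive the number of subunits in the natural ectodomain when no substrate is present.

A quick fit could assign six subunits to a natural monomer. Equilibrium profiles yield the loaded protein's mass, so n = fitted mass / sequence mass describes the mutant. Thus n(mutant) = n(wild type) + Δ, where Δ includes effects of retained peptides and of the substitution itself. Stripping peptides cannot guarantee Δ = 0. A large Δ is known for just one HtrA, so measure yours. Restore the serine, confirm β-casein cleavage, and spin both proteins under matched, substrate-free conditions. Check afterward by SDS-PAGE that the wild type stayed intact, and report its n, even if that is one.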